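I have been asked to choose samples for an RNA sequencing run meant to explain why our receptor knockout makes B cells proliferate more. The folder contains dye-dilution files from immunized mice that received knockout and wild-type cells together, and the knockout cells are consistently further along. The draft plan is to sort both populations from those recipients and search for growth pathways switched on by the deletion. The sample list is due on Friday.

Before booking any sequencing, I need wild-type-littermate:reference transfers running beside fresh knockout:reference transfers, so I can see which population changed. If the knockout takes T cell help from its neighbors, my "upregulated" growth genes could really be genes that fell in deprived wild-type cells.

I will match the reference preparation, allotypes, ratio, dose and immunization, and split mice about equally between the mixes. For each population I will score its own highly divided fraction. Knockout minus littermate gives the knockout's change under competition. Reference beside knockout minus reference beside littermate gives the neighbors' change. Both need confidence intervals, with mice as replicates and experiments as blocks. Merely subtracting the control gap would leave these two effects combined.

If the neighbors' interval excludes a meaningful share of the gap, the draft plan is reasonable. Otherwise, I will sequence all four populations and compare each with its counterpart. Evidence for such shifts comes from one receptor in mouse B cells, so I will check that any shift of ours repeats.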